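Several negative results amount to little more than one if a single fault could produce them all. Mapping a protein on DNA by crosslinking and antibody capture can miss sites near gene starts, perhaps because transcription machinery gets in the way. Another map built on that principle tends to leave the same gaps.

Yeast beside a toxin-secreting neighbor can also seem unaffected by three measures: lawn clearing, death staining and colony number. Each detects only inhibition or killing, so all stay negative when the cells change shape instead.

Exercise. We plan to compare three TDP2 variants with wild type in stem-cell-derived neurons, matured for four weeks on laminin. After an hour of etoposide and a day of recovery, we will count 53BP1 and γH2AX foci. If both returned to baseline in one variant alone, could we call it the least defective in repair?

Solution. These would be two negatives from one signaling pathway. An unmarked break would escape both, as an obstructed site escapes both maps, and a severe variant could pass as mild. With TDP1 mutants after camptothecin, foci can clear while breaks remain and invert the ranking, possibly through defective signaling. In these neurons, that is only grounds for checking.

Report foci clearance for now, and run neutral comets on every line, particularly the apparently recovered one. Pilot a dose giving unsaturated tails, and use it for both assays. Sample untreated, at washout and at 24 hours in three experiments, then rank by the final tail moment above vehicle. A variant that truly repairs should lose its tails too.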